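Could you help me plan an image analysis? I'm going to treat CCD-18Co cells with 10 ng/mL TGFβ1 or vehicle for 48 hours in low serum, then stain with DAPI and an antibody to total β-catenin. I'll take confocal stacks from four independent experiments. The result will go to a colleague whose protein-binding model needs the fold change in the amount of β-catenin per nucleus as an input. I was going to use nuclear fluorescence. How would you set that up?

Nuclear fluorescence is the right measurement here. It misleads when brighter nuclei are taken as proof of canonical Wnt activation, since TGFβ can raise β-catenin throughout these cells without inducing that transcription. Labs disagree on that response, so anyone claiming activation should check their own cells with the nuclear:cytoplasmic ratio and AXIN2 or TOP/FOP.

Your colleague, however, needs the amount in the nucleus. That protein counts whether or not the cytoplasm gains some too, and dividing by the cytoplasmic signal could erase the very change the model requires.

Stain the treated and vehicle samples together, and image them with identical settings that leave no saturated pixels. Make each stack deep enough to include whole nuclei, and outline them in three dimensions using DAPI. Subtract the nuclear background measured in secondary-only controls, then sum the β-catenin signal within each nucleus. Average those totals for each condition and divide treated by vehicle within each experiment. Send your colleague the four fold changes, with their mean and spread, as the change in nuclear β-catenin content.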